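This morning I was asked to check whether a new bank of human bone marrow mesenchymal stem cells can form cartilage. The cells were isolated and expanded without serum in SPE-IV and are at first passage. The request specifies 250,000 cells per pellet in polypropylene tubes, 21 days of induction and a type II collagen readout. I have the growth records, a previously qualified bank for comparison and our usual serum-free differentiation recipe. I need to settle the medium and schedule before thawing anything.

The cells' history makes me pause over the medium. Marrow stem cells raised without serum can die when they are dispersed in agarose and given only the standard induction recipe. In that setting, I would include 5% SPE-IV throughout. This request is for pellets, however, and the same cells survive and differentiate as pellets without that addition. I will use our usual recipe.

1. I will thaw both banks, let the cells recover in their expansion medium, then harvest them and count the viable cells.
2. I will make up high-glucose DMEM with 1% insulin-transferrin-selenium, 100 nM dexamethasone, 1 mM sodium pyruvate and 1% penicillin/streptomycin. Just before use, I will add ascorbate-2-phosphate to 50 µg/mL, BMP-2 to 50 ng/mL and TGF-β3 to 10 ng/mL.
3. After washing off the expansion medium, I will place 250,000 cells in 0.5 mL of induction medium in each tube. Each bank gets at least three tubes per readout, plus matching negative controls without the two growth factors.
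4. I will spin the tubes at about 400 × g for five minutes, loosen the caps and incubate them at 37°C in 5% carbon dioxide. The cells should round up into pellets over a day or two.
5. I will replace the medium every two to three days, taking care not to aspirate the pellets.
6. At three weeks, I will fix and section one set for type II collagen immunostaining and a proteoglycan stain. I will use another set to check for the cartilage-specific IIB isoform, since total type II collagen also includes the nonchondrogenic IIA form.

If the new bank shows these markers clearly above its negative controls, and the qualified bank behaves normally, I will report it as chondrogenic in pellet culture.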